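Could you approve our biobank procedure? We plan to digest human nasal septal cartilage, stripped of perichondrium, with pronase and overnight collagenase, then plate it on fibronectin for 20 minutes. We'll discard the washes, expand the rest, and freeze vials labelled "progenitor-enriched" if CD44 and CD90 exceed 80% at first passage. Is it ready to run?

Perichondrial fibroblasts would be most people's concern, but your dissection deals with that.

My question is whether your release test could ever fail. When processing itself produces the signature used to certify a purification, unpurified material passes too. Here, culture can lift both markers to 85% or more regardless of selection. Meanwhile, about half of a fresh septal digest can attach, far more than progenitor frequency suggests. You could distribute largely ordinary cells under a misleading label.

This bulk fraction can grow like unattached and unsorted cells, and has shown no better matrix production than unsorted ones. Experience elsewhere is mixed, so validate your procedure on several donors first. Record the percentage attaching, save the washes and an unsorted aliquot, and stain before and after culture. Compare all three at one passage for three-dimensional matrix, adding collagens I and II and bone, fat and cartilage differentiation, where findings conflict. Label the vials "fibronectin-adherent", reserving "progenitor" for low-density clones that show sustained proliferation.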